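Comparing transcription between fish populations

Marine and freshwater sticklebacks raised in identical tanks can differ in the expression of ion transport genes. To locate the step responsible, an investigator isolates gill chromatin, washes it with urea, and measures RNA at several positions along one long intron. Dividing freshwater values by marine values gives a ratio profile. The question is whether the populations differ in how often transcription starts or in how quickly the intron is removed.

Chromatin alone may not settle the question. Nascent RNA is most abundant at an intron's 5' end, whereas excised lariats degraded 5' to 3' contribute most at the other end. If slowly degraded lariats remain after washing, the gradients can cancel, and faster splicing gives the flat ratio expected of altered initiation. This is improbable in typical long mammalian introns. Evidence elsewhere is sparse, so the same intron should also be tiled in total RNA.

Begin with the calibrated total RNA profile of the reference population. A downward slope means lariats are degraded faster than polymerase advances. A freshwater/marine total RNA ratio increasing along the intron then indicates slower splicing. An upward reference slope reverses that reading.

Next, fit the two ratio profiles jointly using

S(x) = F × [(L − x)/v + 1/ks + f × x/kd],

where x is position, L is intron length, F is initiation rate, v is independently constrained elongation speed, ks is processing rate and kd is lariat degradation speed. The retained fraction f equals 1 in total RNA and takes one fitted value in chromatin. The analysis requires steady state, little intronic termination and equal lariat degradation in both populations.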